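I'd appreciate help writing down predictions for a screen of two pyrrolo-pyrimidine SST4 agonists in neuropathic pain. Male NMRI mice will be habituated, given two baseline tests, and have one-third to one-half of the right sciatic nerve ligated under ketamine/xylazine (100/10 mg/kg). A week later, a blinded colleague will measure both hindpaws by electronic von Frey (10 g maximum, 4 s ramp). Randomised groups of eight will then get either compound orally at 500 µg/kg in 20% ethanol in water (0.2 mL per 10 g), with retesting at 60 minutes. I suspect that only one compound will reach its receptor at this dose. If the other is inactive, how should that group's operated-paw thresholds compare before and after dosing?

Your prediction depends on everything those mice receive, so it helps to work out the vehicle dose. A volume of 0.2 mL per 10 g is 20 mL/kg. At 20% by volume, that delivers 4 mL/kg of ethanol, or about 3.2 g/kg. Mice show antinociception and motor impairment from roughly 1.5–2 g/kg and clear only around 0.5–1 g/kg per hour. At 60 minutes, blood ethanol will therefore still be near its peak, roughly 2–3 g/L depending on stomach contents.

That matters twice over, because ethanol both dulls pain and slows withdrawal. Your ramp rises at 2.5 g per second, so a delay of just 0.4 seconds adds 1 g, a substantial part of a neuropathic deficit of perhaps 3–4 g. If ethanol pushes readings towards the 10 g limit, it will also leave little room to see the active compound's effect.

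Gavage and handling can cause stress analgesia too, but in habituated mice this should be small and largely gone within an hour. It is unlikely to compete with this much alcohol.

I would predict that the inactive compound's group will show higher operated-paw thresholds after dosing, moving towards the preoperative baseline and resembling real pain relief. The unoperated paw may rise too, although it starts near the cutoff, so an unchanged reading there would not establish a specific effect. Both compounds could thus look effective in a before-and-after comparison. Before starting, switch to an inert vehicle such as aqueous methylcellulose; you need only 25 µg/mL of compound, so little or no cosolvent should be necessary. Add a randomised vehicle-only group, judge each compound against its change, and include a brief motor check. With those changes, you can expect the inactive group to stay near its lowered, predose threshold.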